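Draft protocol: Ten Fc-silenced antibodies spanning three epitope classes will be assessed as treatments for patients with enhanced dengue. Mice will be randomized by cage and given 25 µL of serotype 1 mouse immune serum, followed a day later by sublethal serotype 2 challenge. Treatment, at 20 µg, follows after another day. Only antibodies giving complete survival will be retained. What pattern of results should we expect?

Comments: Every candidate is judged against the same rival, drawn from a different source than the rival it is meant to face. Such a test can be highly reproducible while rewarding strengths that matter mainly in the test.

The rival here is the mouse antibody repertoire, which treatment probably must outcompete in part. Expect few complete rescues, most likely from potent neutralizers binding the fusion loop or the neighbouring A strand. The others will look therapeutically useless, and for some that may be untrue.

Failure against mouse serum is compatible with protection against human serum. The evidence is sparse and neither model is validated against patient outcomes, but retention should not rest on the mouse serum. Please revise as follows.

1. Obtain at least two human convalescent sera from primary infections with serotypes other than 2, and find their peak enhancing dilutions on K562 cells.
2. Measure each candidate's suppression of that enhancement, which compares epitope classes better than neutralization or avidity. Reducing infection by more than half at 1,000 ng/mL provisionally predicts protection, but exclude nothing on this alone.
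3. Establish each serum's dose in a mouse pilot.
4. Test all ten against each serum, including nonbinding and known protective antibodies, and add a nonimmune human serum group.
5. Eliminate on those results, keeping mouse serum as a harsher test for ranking.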